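A hasty modeller assumes that enough repressor brings every bacterial T7 promoter down to the same background. In fact, output levels off above it, possibly because polymerase gets in before repressor rebinds after DNA replication. Stronger promoters leave a higher floor. In general, when a barrier stops only most of the traffic, heavy traffic makes the remainder conspicuous.

Worked case.

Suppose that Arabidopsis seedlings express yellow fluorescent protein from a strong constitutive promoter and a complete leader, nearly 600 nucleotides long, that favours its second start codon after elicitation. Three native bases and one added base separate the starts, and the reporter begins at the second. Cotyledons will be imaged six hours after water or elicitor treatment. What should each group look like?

The first start is the barrier here, diverting ribosomes into a useless frame, and abundant mRNA supplies the traffic. Shifting the frame does not make that start catch any more ribosomes, and some probably scan on to the reporter. Expect visible fluorescence with water and more with elicitor. Dismissing the resting glow as autofluorescence would hide a real leak.

The modeller can add a leak term, but a switch needs a physical repair, which the analogy cannot supply. For this leader, combine the frameshift with a strong Kozak context at the first start, adenine-rich with a purine at −3, and a spacer such as five histidine codons. That makes 19 intervening bases. Check that there is no new start and no decoy-frame stop before the reporter. Expect either addition alone to leave some glow, and both together to give dark resting tissue with clear induction. The evidence is qualitative, so treat 15 spacer nucleotides as a starting length and adjust in threes.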